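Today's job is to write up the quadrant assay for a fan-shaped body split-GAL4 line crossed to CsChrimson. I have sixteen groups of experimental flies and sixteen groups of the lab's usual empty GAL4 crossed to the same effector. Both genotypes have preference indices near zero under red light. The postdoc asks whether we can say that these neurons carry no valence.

The driver is split-GAL4, but the control is conventional GAL4. Those aren't interchangeable: empty split flies with the effector can be drawn to red light while conventional empties stay indifferent. Our line's zero could be avoidance cancelling attraction.

Support for that offset is thin, so I need our own measurement. I'll cross both empty hemidrivers to this effector and interleave fresh groups of both split genotypes, with identical rearing, retinal and illumination. Then I'll estimate experimental minus control mean index, with a confidence interval across groups. If it lies wholly below zero, I'll report relative avoidance.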